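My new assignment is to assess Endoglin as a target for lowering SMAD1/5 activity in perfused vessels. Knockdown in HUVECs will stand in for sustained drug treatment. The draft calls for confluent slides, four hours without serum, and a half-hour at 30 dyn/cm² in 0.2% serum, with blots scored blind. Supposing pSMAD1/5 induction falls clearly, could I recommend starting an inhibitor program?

We would be validating a target where its pathway is short of input, then relying on it where input is plentiful and continuous. The step that limits a pathway can change with supply. Help in catching a rare molecule may become dispensable once that molecule is common.

Endoglin gives that help to ALK1, which responds half-maximally to about 50 pg/mL BMP9. Multiplying circulating levels by the serum fraction, I get only 1–30 pg/mL for the draft assay, against 100–3,000 pg/mL in 20% serum. A fall would probably reflect this shortage, and we could commit to a target whose apparent benefit disappears in blood.

The known behavior of HUVECs is more troubling than that argument alone suggests. Knockdown lowers the early response in 0.2% serum and makes no detectable early difference in 20%, but after 24 hours in 20% it pushes pSMAD1/5 up. Whether a drug would do so in a vessel is unknown, but it is the opposite of our goal.

I'll rewrite the primary assay around unstarved cells in 20% serum, with static, 1 and 30 dyn/cm² groups harvested at 30 minutes and 24 hours. Parallel long runs will use medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc, a ligand trap that should remove the excess signal. My recommendation will wait for both rich-medium time points.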